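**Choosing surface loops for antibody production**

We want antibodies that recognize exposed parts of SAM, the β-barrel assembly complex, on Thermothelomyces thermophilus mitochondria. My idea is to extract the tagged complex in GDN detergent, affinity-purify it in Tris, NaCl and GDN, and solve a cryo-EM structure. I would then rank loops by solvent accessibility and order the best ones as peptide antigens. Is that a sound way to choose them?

**Best answer:** Yes, once you fix the purification. Under those conditions, T. thermophilus SAM forms artificial dimers, so a useful loop could score as buried merely because a second complex covers it. Adding 200 mM arginine at extraction pushes this preparation toward single complexes. Keep it in through the affinity washes and elution, and recheck the pH after adding it. Some dimer can survive, so run the concentrated protein on blue-native PAGE, which resolves intact assemblies by size. When single copies dominate, collect your images and rank the loops on that structure.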